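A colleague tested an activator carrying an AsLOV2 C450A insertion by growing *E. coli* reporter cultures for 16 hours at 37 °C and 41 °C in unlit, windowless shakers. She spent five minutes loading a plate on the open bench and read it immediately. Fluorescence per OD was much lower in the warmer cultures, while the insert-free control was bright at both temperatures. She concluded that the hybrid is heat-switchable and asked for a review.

Readings like these come from reporter protein that accumulates throughout growth, so they reflect conditions in the shaker. Light becomes a concern when C450A cultures spend hours under blue illumination, which can switch the hybrid off even at modest intensity. Hers grew in darkness, and five minutes on the bench would not appreciably change the reporter already made. Her interpretation stands, and the bright control argues against a general effect of heat. She should divide fluorescence per OD at 37 °C by that at 41 °C and report the result as thermal fold repression.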